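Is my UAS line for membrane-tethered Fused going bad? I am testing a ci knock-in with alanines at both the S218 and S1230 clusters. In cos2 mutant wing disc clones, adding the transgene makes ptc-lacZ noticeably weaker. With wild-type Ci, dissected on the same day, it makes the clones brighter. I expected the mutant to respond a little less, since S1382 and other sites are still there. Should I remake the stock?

Keep the stock. The rise with wild-type Ci shows that your kinase works in those clones. When Cos2 is absent, Fused still activates Ci with a full set of sites, but variants missing a cluster typically lose around half their activity, or at best hold steady. Retaining S1382 does not predict a rise. Even hyperactive deletions that respond strongly with Cos2 can switch direction without it. Cos2 probably helps Fused make do with fewer sites, though the inhibition remains unexplained.

To check, use the knock-in as the sole Ci source, with dose-matched wild type. Compare smo clones with and without Fused, then smo cos2 clones likewise. Express each intensity as a fraction of the wild-type border from that experiment, subtract the no-Fused value, and use a two-sided test. Matching smo matters because the limited evidence for this effect relies on baselines that retained it.

Stain full-length Ci to rule out protein loss, and score anterior Engrailed, which can repress ci. Finally, compare borders with and without Fused kinase activity, because your mutant may still respond there.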